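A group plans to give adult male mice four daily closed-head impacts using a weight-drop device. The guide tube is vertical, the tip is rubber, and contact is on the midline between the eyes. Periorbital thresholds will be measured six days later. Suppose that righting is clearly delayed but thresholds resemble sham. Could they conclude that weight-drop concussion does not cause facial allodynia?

Model answer. The claim covers a whole method, but only one point of application is sampled. Where effects vary with location, evidence that a stimulus did something cannot show that it engaged the pathway of interest.

Here delayed righting confirms loss of consciousness, which can occur without trigeminal sensitization. The group could therefore discard a useful device because of its aim.

With the CHIMERA impactor, limited evidence indicates that bregma impacts cause periorbital allodynia, while equal impacts about 5 mm forward leave near-sham thresholds despite similar righting delays. Whether weight drop shares this pattern needs testing. They should compare sham, bregma and forward groups, using one weight and drop height, inking the tip to verify contact, and estimating the site difference with a confidence interval. Until then, the conclusion holds only for that site and testing day.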